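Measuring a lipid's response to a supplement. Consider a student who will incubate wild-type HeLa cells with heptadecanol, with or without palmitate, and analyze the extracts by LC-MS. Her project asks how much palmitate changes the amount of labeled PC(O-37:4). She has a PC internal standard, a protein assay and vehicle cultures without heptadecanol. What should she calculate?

Questions about pathway inhibition or rescue require PE(O-39:7) and PC(O-37:4) to be reported separately. Palmitate reduces labeled ether PC far more than ether PE in wild-type HeLa, and in HSD17B4 knockouts it gives an almost complete rescue of ether PE with PC unaltered.

Here, however, the PC species is itself the quantity of interest, so measuring it alone is correct. She should normalize its area to the standard and protein, subtract the vehicle background, and divide the supplemented value by the unsupplemented one. She then reports that ratio simply as the change in labeled PC(O-37:4).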